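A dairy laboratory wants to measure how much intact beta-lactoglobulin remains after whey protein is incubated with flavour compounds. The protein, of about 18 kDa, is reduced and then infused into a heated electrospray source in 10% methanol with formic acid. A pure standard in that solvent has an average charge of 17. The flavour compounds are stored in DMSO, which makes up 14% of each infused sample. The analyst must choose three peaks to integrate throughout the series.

The peaks should be chosen in 14% DMSO. Because DMSO evaporates slowly and accumulates in droplets, one might expect it to add charge. At roughly 5–15%, however, it can remove charge even from an acid-unfolded protein, with a loss of two to three charges near the top of that range. Compaction is the proposed, though unproven, explanation. Peaks taken from the pure standard may therefore sit on the fading edge of the sample's envelope.

For a first estimate, multiply the standard's average charge by 0.85–0.9, which gives about 15. Then infuse the reduced protein in the complete sample solvent, using the final source settings, and record the whole envelope. Calculate its average charge as Σ(zI)/ΣI, where I is the intensity at charge z.

Select the three adjacent states with the largest summed intensity, making sure that they include the tallest peak. Locate each at m/z = M/z + 1.007, where M is the reduced protein's average mass.

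Laboratories disagree about this effect, so confirm it by comparing your own spectra with and without DMSO.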